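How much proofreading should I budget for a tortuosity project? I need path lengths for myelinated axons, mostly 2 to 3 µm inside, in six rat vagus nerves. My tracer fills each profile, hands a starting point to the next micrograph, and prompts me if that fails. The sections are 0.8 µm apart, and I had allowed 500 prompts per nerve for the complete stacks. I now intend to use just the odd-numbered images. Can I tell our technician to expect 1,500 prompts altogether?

No. If your original allowance is right, budget 6 × 500 × 1.35, or roughly 4,000 prompts, for the odd-numbered images. You would do better to keep the complete stacks and budget 3,000. Halving the estimate assumes that each step stays equally reliable. Below about 4 µm, however, an axon easily drifts off the starting point it is handed, and doubling the gap more than doubles the chance of a prompt. The 1.35 factor is only a rough guide, so check it by running the same axons through one short segment both ways and comparing total prompts.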